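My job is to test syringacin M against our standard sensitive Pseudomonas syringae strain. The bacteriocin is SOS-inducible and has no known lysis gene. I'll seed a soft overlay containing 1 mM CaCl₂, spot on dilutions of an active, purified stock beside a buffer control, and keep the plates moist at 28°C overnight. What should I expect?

A protein with no evident exit route makes me ask whether it will meet its target, since anything held back can pass for inactive. DAAM1 does so when a drug fails to draw it to the cell membrane, probably because actin filaments hang on to it. In moist co-cultures, induced syringacin M likewise can fail to suppress, probably remaining within producers until drying frees it.

That failure requires a producer cell around the protein, and my plates will contain none. Purification has already taken it out, and my pipette puts it directly on the sensitive cells.

I expect inhibition at the stronger spots, fading with dilution, and none under buffer. I'll incubate the plates moist as usual and record the last dilution that clears.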